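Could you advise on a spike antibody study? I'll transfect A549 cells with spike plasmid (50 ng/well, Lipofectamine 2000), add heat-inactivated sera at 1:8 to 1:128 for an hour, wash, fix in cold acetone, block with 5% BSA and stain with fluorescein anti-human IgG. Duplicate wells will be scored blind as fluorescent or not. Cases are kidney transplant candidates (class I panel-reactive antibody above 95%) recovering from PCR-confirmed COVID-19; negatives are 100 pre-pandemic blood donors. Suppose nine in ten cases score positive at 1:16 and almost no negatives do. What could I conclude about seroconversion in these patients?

I first want to know what these sera can bind. They meet intact human cells before fixation, so every surface protein is available. A549 cells express HLA class I, and panel-reactive antibody above 95% means that these patients recognize nearly all potential donors' class I types. Most will therefore probably recognize at least one A549 allele. In effect, the assay is also a crossmatch.

Would that signal be large enough to matter? I'd roughly estimate tens to hundreds of thousands of class I molecules per cell, enough for visible indirect fluorescence. They occur on essentially every cell, whereas spike appears only on the transfected fraction. Highly sensitized patients often have HLA antibodies detectable at dilutions of hundreds or more, so 1:16 is unlikely to remove them, and even 1:128 may not. An hour is ample for binding, and neither heat inactivation nor BSA prevents specific IgG recognition. A fluorescent-or-not score then discards the staining pattern that might distinguish the two targets.

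I also wonder about autoantibodies following COVID-19. These could add background, but surface staining limits access to intracellular antigens, and I'd expect them to be much less consistent than the HLA antibodies. The blood donors cannot control for either problem. Most are unsensitized, so they would stay dark even if every positive case reflected HLA alone.

I couldn't conclude that nine in ten patients had seroconverted. Many probably have, but much the same result could arise from their pre-infection sera. I'd run each serum against mock-transfected A549 cells, expecting many cases to stain those too, and include pre-pandemic sera from similarly sensitized patients. For the actual answer, I'd use a recombinant spike or receptor-binding-domain ELISA, or B2M-knockout cells with a matched mock control. Stored pre-infection sera would then establish whether the spike antibody is new.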